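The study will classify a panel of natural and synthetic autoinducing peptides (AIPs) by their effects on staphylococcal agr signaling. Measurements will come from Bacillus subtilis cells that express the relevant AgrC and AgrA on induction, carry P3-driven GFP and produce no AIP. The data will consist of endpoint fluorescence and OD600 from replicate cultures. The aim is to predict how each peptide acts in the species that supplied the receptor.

Classify every peptide from its effects both alone and against cognate AIP, and confirm important calls in the native species. Addition alone is insufficient because some native inhibitors activate B. subtilis reporters. On S. aureus AgrC-I, expect AIP-III to produce around 70% of the cognate response.

1. Establish the window. F is defined as blank-corrected fluorescence divided by OD600. We will report it for uninduced cells and for induced cells given vehicle or saturating cognate AIP. Basal AgrA activity can hold the cognate signal to about twice vehicle, so fold changes will not be treated as native effect sizes. High background will prompt an AgrA-only control and an inducer titration, with growth and inhibitor responses reassessed.

2. Characterize the reporter. Several established inhibitors, including noncognate native AIPs, will be run alone to identify those that activate. For S. aureus AgrC-I, specificity will be judged by contrasting AIP-I with AIP-II.

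3. Score candidates alone. Activation equals (F_sample − F_vehicle)/(F_cognate − F_vehicle). Negative values will be retained, and positive calls will be provisional.

4. Assign classes after competition. Peptides that raise signal alone but reduce the cognate response will be called partial agonists in this reporter and possible native inhibitors. Those that reduce it without activating will be called inhibitors, and those that activate without reducing it will remain provisional agonists. For S. epidermidis, starting doses will be 1 µM candidate against 200 nM AIP-I.

5. Rank by dose–response curves, because different agonists can look equal at one high concentration.

6. Verify direction in a native-species reporter. B. subtilis carrying the complete operon will not qualify, since it can also miss inhibition by AIP-III.

Most calls are expected to transfer, and a reversal will not overturn established native inhibition. Supporting evidence is limited to small panels, inducible plasmids and 24-hour readings, so other conditions will be piloted with the controls.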